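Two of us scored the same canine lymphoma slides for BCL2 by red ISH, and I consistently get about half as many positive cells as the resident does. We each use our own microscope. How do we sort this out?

Most likely you're using different thresholds for a positive cell. When many cells carry only one to three dots, counting any dot versus requiring obvious red easily produces a twofold gap. Each of you should write down your rule before discussing it.

Then mark one small area on each of three slides, and both count the same 100 to 200 cells on both microscopes. If the gap follows the person, it's your criteria. If it follows the microscope, it's the optics. If it disappears, you've been choosing different fields, often hot spots versus representative areas.

For criteria, review a shared image cell by cell. Agree on a minimum dot count that clears your negative control, how to assign dots between crowded cells, and how to exclude necrosis and residual normal lymphocytes, which also express BCL2. For optics, both use a clean 40x objective with Köhler illumination, and focus through the section because small dots vanish outside the focal plane. For sampling, use five evenly spaced fields and count rather than estimate.

Dark, packed lymphoma nuclei may also hide dots from both of you. The red product fluoresces, so check your marked areas through a TRITC/Cy3 filter, with the negative control at identical settings. If clearly more cells are positive, identify cells in brightfield and count dots in fluorescence.

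Keep a sheet of photographed borderline cells beside each microscope, then independently rescore ten coded slides. Agreement within about ten percentage points, with neither of you consistently higher, is a reasonable target before rescoring the full set. If you still differ, scan at 40x and score the same images by consensus or with fixed QuPath settings.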